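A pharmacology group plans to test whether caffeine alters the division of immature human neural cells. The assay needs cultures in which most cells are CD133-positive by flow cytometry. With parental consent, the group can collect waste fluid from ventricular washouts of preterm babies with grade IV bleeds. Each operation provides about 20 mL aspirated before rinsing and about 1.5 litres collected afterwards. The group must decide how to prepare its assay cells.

Prepare the assay cells from the undiluted 20 mL, and keep the rinse out of that culture.

**Question 1. Why pass over the much larger volume?**

Volume is a poor guide to purity. At passage 3, cultures from the initial aspirate tend to be around three-fifths CD133-positive, against about a quarter for the rinse. Stem cell medium does not close that gap, so pooling would probably mean testing caffeine on more of the wrong cells.

**Question 2. How is the aspirate turned into a culture?**

Pellet it at 370 × g for 10 minutes and plate it, red cells included, on Matrigel. Use neural stem cell medium containing 20 ng/mL each of EGF and FGF2, 10 ng/mL LIF and 2 µg/mL heparin. Feed after 24–48 hours and passage at 12,000 cells/cm².

**Question 3. What should be checked before dosing?**

Measure CD133 and confirm that CD45 is absent at passage 3. Donors vary widely and the evidence is thin, so grow some rinse separately from the earliest donors and stain it alongside.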